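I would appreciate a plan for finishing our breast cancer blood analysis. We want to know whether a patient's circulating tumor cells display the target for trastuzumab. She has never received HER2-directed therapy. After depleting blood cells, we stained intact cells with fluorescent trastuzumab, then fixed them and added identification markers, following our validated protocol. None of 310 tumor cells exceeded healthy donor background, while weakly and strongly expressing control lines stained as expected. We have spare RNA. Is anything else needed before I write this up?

You can write it up now. Extra work is warranted when a diagnostic antibody recognizes a protein's cytoplasmic tail and the drug binds its exterior, since a splice variant might then lose the stain's site and retain the drug's. You stained with trastuzumab itself, so you have already examined the site in question. Sequencing the tail would not change this reading, and the RNA can stay in the freezer.

First, state the positive fraction as zero of 310 tumor cells, and describe how you identified those cells and set background. Next, include both control results, because the weakly expressing line indicates how sensitive the run was. Then conclude, "Trastuzumab binding was not detected on the sampled circulating tumor cells, consistent with little or no accessible surface HER2."

Finish with the qualifications that belong to any negative blood stain. Small amounts of HER2 may fall below detection, and tumor deposits may differ from the cells in this draw. Her treatment decisions should still draw on standard tissue testing.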